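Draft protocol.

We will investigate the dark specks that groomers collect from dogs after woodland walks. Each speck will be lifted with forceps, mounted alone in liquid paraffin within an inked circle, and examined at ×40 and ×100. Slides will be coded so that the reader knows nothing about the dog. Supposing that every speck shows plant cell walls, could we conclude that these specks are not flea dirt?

Comments. Prior knowledge of the dogs could sway a reader, but the coding prevents that. The draft also recalls the risky practice of trusting a negative visual search. In whole brushings, microscopy finds traces of flea dirt less often than wet paper, probably because stray fragments go unnoticed in the surrounding litter.

That explanation requires a particle to be found and other material to hide it. Here each object sits by itself at a marked spot and is certain to be examined. Cell walls would identify it as plant matter, so the conclusion would hold for the specks submitted, and a paper test is unnecessary.

1. Mount each speck in paraffin as drafted.
2. Locate it at ×40 and inspect its structure at ×100.
3. Report those with plant cell walls as plant debris.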